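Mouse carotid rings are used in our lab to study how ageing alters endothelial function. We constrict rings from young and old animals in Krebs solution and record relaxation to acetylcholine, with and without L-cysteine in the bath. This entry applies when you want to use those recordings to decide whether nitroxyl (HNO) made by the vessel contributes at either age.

1. Keep EDTA, initially 26 µM, in the buffer from dissection onward. Without it, cysteine added minutes earlier can leave a genuine HNO donor uninhibited in healthy rat mesenteric arteries, and EDTA corrects this. Treat superimposed curves from unchelated buffer as unresolved.
2. Run Angeli's salt beside acetylcholine, each with and without a five-minute exposure to 3 mM cysteine. The EDTA evidence is limited to one donor in a rat vessel, so this checks your own tissue.
3. Include that control at both ages. Cysteine can succeed in diseased vessels yet fail in healthy ones, so groups cannot validate each other.
4. Assess nitric oxide in other rings with 100 µM hydroxocobalamin, given 15 minutes ahead, because ODQ cannot distinguish the mediators.
5. Estimate control-minus-cysteine differences in pEC50 and maximum, with confidence intervals. Either decline counts, since acetylcholine can lose maximal effect without losing potency.
6. Take inhibition of both agents as support for HNO, short of proof because cysteine has other reactions. If only Angeli's salt is inhibited, extracellular HNO is unlikely. If neither is, troubleshoot the assay.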